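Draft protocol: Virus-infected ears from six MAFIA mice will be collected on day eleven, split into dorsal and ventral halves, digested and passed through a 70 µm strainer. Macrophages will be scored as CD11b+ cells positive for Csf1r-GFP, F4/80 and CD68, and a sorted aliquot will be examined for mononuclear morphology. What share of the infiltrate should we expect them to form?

Comments: Every criterion here is something the target has, and none is guaranteed to exclude its neighbours in this tissue. Such definitions overcount when a tissue contains something their originators never examined. Calcein, a dependable bone dye in many places, also stains dead skin cells on the zebrafish jaw and inflates the apparent bone.

Expect a high figure, much of which may not be macrophages. In infected ears, Ly6G+ cells can meet all four criteria while probably having no monocyte ancestry. They gather later than monocytes and can outnumber them in the second week. Please revise as follows:

1. Include Ly6C and anti-Ly6G clone 1A8. Do not substitute anti-Gr-1.
2. Gate CD11b+ singlets negative for CD19, CD90 and NK1.1.
3. Divide by Ly6G first, then assess your three markers against fluorescence-minus-one controls.
4. Examine uncertain populations in separate CX3CR1-GFP mice, if available.
5. Report Ly6G+ cells by phenotype, and the remainder as an upper limit on monocytes/macrophages.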